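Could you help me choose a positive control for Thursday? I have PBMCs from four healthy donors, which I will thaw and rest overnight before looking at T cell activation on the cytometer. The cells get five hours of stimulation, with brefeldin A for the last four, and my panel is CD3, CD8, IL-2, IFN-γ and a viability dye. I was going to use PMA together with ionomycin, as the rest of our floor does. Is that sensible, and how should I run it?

What a T cell needs from a stimulus depends on which response you measure. For IκBα loss or p65 phosphorylation at 30 minutes, 50 nM PMA is sufficient to shift essentially every T cell, and predicting a weak response without ionomycin would be a mistake. You are measuring cytokines accumulated over five hours. Strong IL-2 and IFN-γ production also calls on calcium-dependent NFAT activity, so your usual combination is right.

1. Count the rested cells, check their viability, and distribute about a million per well in complete medium.
2. Give each donor a vehicle well and a stimulated well, with matching solvent concentrations. A common starting point is 50 ng/mL PMA with 1 µg/mL ionomycin, although your laboratory's validated doses are fine.
3. Incubate at 37°C in a CO₂ incubator. After one hour, add brefeldin A to every well at the supplier's recommended concentration, then continue for four hours. This keeps newly made cytokine inside the cells.
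4. Wash, apply a fixable viability dye, and stain CD3 and CD8. Strong stimulation kills some cells, and dead cells bind antibodies nonspecifically.
5. Fix and permeabilize with reagents intended for cytokine staining, then add the IL-2 and IFN-γ antibodies in permeabilization buffer.
6. Wash and acquire, using single-stain controls for compensation. Gate live, single CD3-positive cells and separate them by CD8.
7. Place the cytokine gates using the vehicle wells, with fluorescence-minus-one controls if the boundaries are unclear. For each donor, subtract the vehicle percentage from the stimulated percentage.

Expect clear positive populations alongside cells that remain negative. Naive T cells, for example, make little IFN-γ in this interval. If a donor shows almost none of either cytokine, check viability, both stimulants and the brefeldin A addition before interpreting that donor's other samples.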